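How much does arriving in the right place prove? A protein built from six subunits can leave a sizing column just where a four-subunit form should, because compactness or dissociation offsets its extra mass. The expected structure seems confirmed.

Likewise, in testing for one minor microcystin, a cyanobacterial pollutant, isomers with the same mass and retention time slip through the standard identity checks and inflate the answer. One reading covers several possibilities, and expectation chooses among them.

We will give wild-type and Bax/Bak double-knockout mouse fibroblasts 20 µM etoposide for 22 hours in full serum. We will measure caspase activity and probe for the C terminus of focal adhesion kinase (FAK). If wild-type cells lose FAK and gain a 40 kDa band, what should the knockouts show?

Any prediction assumes we know the band from its position, yet unlike molecules can travel together. The gel is our column, and a caspase fragment our expected form. We would predict no band in the knockouts, where caspases stay off, and be wrong.

Expect it to persist. DNA damage induces FAK-related non-kinase (FRNK), transcribed separately and identical to FAK's end, while FAK is independently removed. Reciprocal bands beside active caspases therefore don't demonstrate cutting. Confirm the caspase block, then treat cells with an upstream FAK exon disrupted and the internal promoter intact. Seeing the band there shows that it needs no parent, so do this before designing cleavage-site mutants.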